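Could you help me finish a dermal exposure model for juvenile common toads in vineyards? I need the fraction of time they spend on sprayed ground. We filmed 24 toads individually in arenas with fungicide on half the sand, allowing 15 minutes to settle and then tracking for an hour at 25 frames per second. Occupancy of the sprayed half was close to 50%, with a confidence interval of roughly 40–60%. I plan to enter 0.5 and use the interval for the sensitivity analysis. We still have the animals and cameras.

Repeat the test over about 24 hours before fixing that parameter. During the first hour, toads may sit still or explore, and their choice of resting place may not yet show. A product can score near 50% then and be strongly avoided over a day. Your interval describes only that hour, so 40% is no lower bound for daily occupancy.

Film with infrared light overnight. Scoring one position every 15 minutes is enough to estimate mean occupancy, because duration matters far more than frame rate. Exclude a central boundary strip, calculate 100 × treated time / (treated time + clean time) for each toad, and compare the values with 50% using a Wilcoxon signed-rank test. Plot hourly and cumulative occupancy, confirm visits to both sides, and extend the recording if the estimate is still drifting.

Use the full-day fraction and its uncertainty in the model. Until then, label 0.5 as an assumption. Keep a no-avoidance scenario afterward too, since avoidance on sand may weaken on vineyard soil and does not demonstrate protection in the field.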